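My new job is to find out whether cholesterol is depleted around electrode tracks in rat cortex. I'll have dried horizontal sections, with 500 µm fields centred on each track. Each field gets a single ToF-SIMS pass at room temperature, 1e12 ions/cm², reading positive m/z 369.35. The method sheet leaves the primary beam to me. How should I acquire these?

I need to see a dip in an already modest signal, with limited exposure. Instinct says to minimise breakage. But preserving molecules adds nothing unless enough leave the surface carrying charge, and softer probes can fall short there.

For me the instinctive choice would be 70 keV Ar/CO2, which could leave healthy cortex so dark that real depletion would go unnoticed. The more destructive 40 keV C60 gives more m/z 369 here, possibly by ejecting more material. Still, some labs hardly detect grey-matter cholesterol with C60, for reasons unknown.

I'll therefore start with water clusters. At 70 keV and 0.20 eV/u, the size is 70,000/(0.20 × 18), or roughly 20,000. Their lead over C60 on pure films may not carry into my tissue, so I'll first compare yields at matched dose on an unimplanted spare, in five cortical and five callosal areas.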